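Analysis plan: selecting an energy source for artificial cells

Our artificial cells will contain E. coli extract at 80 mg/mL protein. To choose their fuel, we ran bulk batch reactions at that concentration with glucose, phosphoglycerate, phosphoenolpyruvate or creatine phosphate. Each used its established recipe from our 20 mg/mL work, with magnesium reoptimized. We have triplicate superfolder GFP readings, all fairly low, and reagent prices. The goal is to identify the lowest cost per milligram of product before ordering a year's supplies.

The cost ranking will wait until each fuel has been tested at its own best nucleoside triphosphate (NTP) level. That optimum rises with extract concentration, and recipes carried over from dilute extract can lose most of their yield at 80 mg/mL even after magnesium tuning. Because the optimum also differs among fuels, the present readings could favor whichever one best tolerates too little NTP.

1. We will verify final extract concentrations by protein assay, excluding RNA.
2. We will prepare NTP-free premixes and a separate stock, with 1× meaning final concentrations of 1 mM ATP, 1 mM GTP, 0.67 mM CTP and 0.67 mM UTP.
3. Every fuel will be run at 1×, 2× and 3× in both 20 and 80 mg/mL extract. Series that are still rising will continue toward 6×. The dense creatine phosphate series will center on 2×, with 80 mM creatine phosphate, 0.4 mg/mL creatine kinase and about 14 mM added magnesium.
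4. Magnesium will then be retuned at each fuel's best level, accounting for extract carryover and roughly 3.3 mM of magnesium-binding nucleotide per 1×.
5. To avoid extract autofluorescence, yields will come from fluorescent bands of unboiled samples on SDS-PAGE, calibrated with purified reporter on each gel.
6. Independent days will be used to confirm that added NTPs benefit the dense reactions and that their optimum exceeds the dilute one. Support for these starting values is narrow, so our own measurements will take precedence.
7. We will divide the full reaction cost, including additional NTPs, by the confirmed yield and rank the fuels with their day-to-day spread.

We anticipate recovery toward the dilute yields and will not budget for gains beyond them. Dilute references will keep their own optimum, since high NTPs inhibit them. The leading fuel will be checked inside the artificial cells before we order.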